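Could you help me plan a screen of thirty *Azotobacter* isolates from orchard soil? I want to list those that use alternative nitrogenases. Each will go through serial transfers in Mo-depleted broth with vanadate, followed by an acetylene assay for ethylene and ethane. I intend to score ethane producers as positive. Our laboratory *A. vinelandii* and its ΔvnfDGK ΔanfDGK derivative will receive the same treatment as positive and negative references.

Test your two references against each other before scoring any isolate. Assay them in the screening broth with 1 µM vanadate, both with and without 1 µM Mo, and include cell-free vials and a ΔnifDK culture. Give them at least three depleted passages first, because stored Mo carries over.

Expect your intended negative to look positive. Once starved, it releases about as much ethylene and ethane as the parent, despite having neither alternative enzyme. A threshold based on it could therefore reject real positives, while a simple ethane rule would accept a strain that lacks the genes altogether. This is known for *A. vinelandii*, and whether other species among your isolates do the same needs checking.

Make sure you can detect ethane at a little over half a percent of ethylene. For isolates that produce it, gather separate evidence, such as PCR for the alternative genes and immunoblots for VnfK and VnfG.

Retain the negative reference only if it sits at background while the depleted parent is active. Either way, list isolates supported only by gas data as ethane producers with the enzyme unidentified.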